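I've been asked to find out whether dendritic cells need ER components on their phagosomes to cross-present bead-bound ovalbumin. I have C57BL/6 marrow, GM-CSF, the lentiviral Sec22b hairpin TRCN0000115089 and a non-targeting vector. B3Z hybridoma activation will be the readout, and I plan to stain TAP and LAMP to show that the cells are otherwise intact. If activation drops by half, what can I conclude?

That clone number matters. In these cells, the hairpin almost abolishes peripheral staining for the storage endosome markers IRAP and syntaxin 6, while TAP and LAMP look normal. Losing IRAP alone speeds phagosome maturation and impairs cross-presentation, though its contribution after knockdown isn't established.

I'll co-stain Sec22b with each marker in both cultures, keep confocal settings identical and unsaturated, and plot each against residual Sec22b per cell. Marked loss in depleted cells flags a second explanation. I'll call weaker B3Z activation a knockdown effect and require separate evidence before crediting ER delivery.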